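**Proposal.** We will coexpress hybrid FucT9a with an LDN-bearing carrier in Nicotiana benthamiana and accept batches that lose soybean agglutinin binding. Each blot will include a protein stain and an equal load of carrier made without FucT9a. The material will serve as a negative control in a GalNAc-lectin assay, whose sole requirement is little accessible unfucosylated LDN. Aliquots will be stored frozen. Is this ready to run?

**Review.** A blank lane might suggest failed transfer or dead lectin, but the stain and comparison lane cover both.

The plan does rely on a loss to which several products can contribute. That misleads when the whole loss is booked as just one of them. With FucT9a, antennae escape the lectin both as LDN-F, where fucose masks the GalNAc, and as fucosylated GlcNAc, where GalNAc is absent. A claim about LDN-F yield would therefore be inflated.

You make no such claim, however. Your only requirement is that little accessible LDN remains, and either product satisfies it. This is exactly what lost lectin binding supports, and knowing the proportions would not change which batches you accept. Run the blots as proposed, keep the batches that show protein without lectin staining, and label them as low in accessible unfucosylated LDN.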